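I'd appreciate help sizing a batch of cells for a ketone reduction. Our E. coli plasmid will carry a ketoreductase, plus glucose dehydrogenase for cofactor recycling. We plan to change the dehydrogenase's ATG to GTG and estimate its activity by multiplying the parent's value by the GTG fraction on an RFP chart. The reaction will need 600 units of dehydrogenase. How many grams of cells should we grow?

The mass depends on that GTG fraction, so measure it before booking the fermenter. Among plasmid-borne GFP, RFP and lacZ in E. coli, relative strengths of canonical starts can differ about twofold with identical upstream sequences and around tenfold with different ones. Some noncanonical starts go from silent to stronger than GTG. Your dehydrogenase may fall outside even that range.

1. Scan about ten codons each way from its start for in-frame ATG, GTG or TTG.

2. In the actual two-enzyme plasmid, give it ATG, TTG, GTG, CAA or a TAA stop.

3. Grow three sequence-checked clones per version to your intended harvest phase, and measure dehydrogenase units per gram of cells. Suspect another start if TAA or CAA retains much activity.

4. If none gives a suitable level, randomize the start and screen lysates for the activity you want.

5. Divide 600 units by the chosen clone's measured units per gram. At a supposed 40 units per gram you would need 15 g, whereas at 4 you would need 150 g.

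Size the batch from that measured activity.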